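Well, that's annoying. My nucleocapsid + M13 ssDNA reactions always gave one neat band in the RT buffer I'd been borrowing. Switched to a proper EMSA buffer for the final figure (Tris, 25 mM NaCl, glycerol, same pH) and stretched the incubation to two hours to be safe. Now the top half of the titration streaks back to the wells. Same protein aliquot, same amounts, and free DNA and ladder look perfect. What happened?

My best bet is that you lost the magnesium and salt that were keeping the complexes well behaved. RT buffers typically contain 50 to 75 mM KCl and several mM MgCl2. In such buffers, mature nucleocapsid compacts dilute M13 circles individually, giving a neat band that can run ahead of free DNA. At 25 mM NaCl with no magnesium, fewer ions compete with the protein, so at high occupancy those particles fuse into networks that barely enter the gel.

The two-hour incubation is the next suspect, and may be compounding it, since compaction is fast but aggregates grow with time. Less likely, you also dropped DTT, letting the zinc finger cysteines oxidise during the longer wait.

One gel should separate these. Take a protein concentration that now streaks and compare the following:

- Run RT buffer for your original time and for two hours. If only the long one streaks, time alone is enough to cause it.
- Run EMSA buffer for both times. If the short one is clean, just go back to that incubation.
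- Run EMSA buffer with magnesium, salt or fresh DTT added back individually, matching the RT recipe, for your original time. If you can't get the recipe, try 5 mM MgCl2, 75 mM total salt and 1 mM DTT. Keep whichever restores the band, and include a lane with all three in case it takes a combination.

Also check whether the borrowed buffer contained detergent, BSA or zinc. Add the protein last and mix promptly, because local excess encourages aggregation. If streaks persist, dilute both partners together to about 1 ng/µL DNA (3 µM nucleotides) and end the titration near saturation, around one protein per 8 to 10 nucleotides.

If you just want the figure done, go back to the RT buffer and your original incubation, adding glycerol at loading if needed. It is a perfectly legitimate binding buffer for nucleocapsid, and it keeps the figure consistent with your earlier data. Make your own batch and report its composition in the methods.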